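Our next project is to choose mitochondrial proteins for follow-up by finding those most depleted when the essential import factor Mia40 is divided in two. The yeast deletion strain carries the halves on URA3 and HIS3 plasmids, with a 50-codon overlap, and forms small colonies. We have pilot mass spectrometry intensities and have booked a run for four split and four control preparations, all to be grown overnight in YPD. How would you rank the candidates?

Grow the samples under selection for both plasmids before ranking anything. The overlap could allow recombination to restore intact MIA40, satisfying the viability requirement with one plasmid. Faster revertants would shrink the depletions and could hide real candidates, and replication would not remove that bias.

Restart from early stocks in synthetic glucose medium lacking uracil and histidine at 30°C. Use it on plates and in every liquid stage, including the final night. Treat the full-length control, carrying both markers, identically. Schedule each stage as doubling time × log2(target OD/starting OD), harvest in logarithmic phase, and raise the volume for more yield.

Blot each preparation against both halves beside the control, and exclude split samples showing full-length Mia40. Selection can miss recombinants that retain both markers. Reversion within a night has little published detail to go on, so check leftover pilot material too.

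With the verified samples, normalise the log intensities, test differences with false discovery rate control, and rank the significantly depleted proteins by fold change.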